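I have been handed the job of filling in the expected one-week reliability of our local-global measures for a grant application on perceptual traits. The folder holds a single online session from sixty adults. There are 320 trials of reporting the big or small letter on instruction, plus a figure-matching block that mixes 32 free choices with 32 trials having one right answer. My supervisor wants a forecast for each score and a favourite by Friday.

What can one session tell me? I can get a split-half h and correct it to R = 2h/(1+h). But retest is about √(R₁R₂) times the stability of the underlying bias, and nothing in this folder measures stability. Applying one discount to everything would merely preserve the split-half ranking, which could be backwards.

So I will forecast by design. For instructed letters I will write 0.3-0.4, however good h looks. Whatever state someone arrived in probably affects both halves, and 320 trials will not average it away.

For matching I will write 0.6-0.7 and name it my favourite. That covers both mean choice and median correct local-minus-global time on single-match trials. The timing score may split badly, but each half has at most eight trials per median. I cannot treat such an uncertain estimate as a ceiling, even after correcting it.

I should mark the matching-time forecast as thinly supported and budget for a second session. Then I can bootstrap participants for both correlations and calculate stability for our own tasks.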